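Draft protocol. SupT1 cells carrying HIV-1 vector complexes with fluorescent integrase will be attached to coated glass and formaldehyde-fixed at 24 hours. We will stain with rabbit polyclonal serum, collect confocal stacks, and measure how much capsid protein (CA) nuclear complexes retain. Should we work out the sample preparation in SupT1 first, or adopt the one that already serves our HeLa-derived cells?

Comments. The draft equates antibody bound with protein present, although the target changes partners as it travels. Wherever something covers a recognition site, plentiful material can look scarce. Clumps of huntingtin protein can appear hollow with one antibody and filled with another, probably because the first one's site is less available inside.

Nuclear capsids are coated by the host protein CPSF6, which obstructs even polyclonal sera. Incomplete exposure would dim your spots and suggest that they had shed CA.

Work it out in SupT1. Either methanol or the CPSF6 competitor PF74 suffices in HeLa-derived cells, but SupT1 cells need both, for unknown reasons.

1. Pilot neither treatment, each alone and both, confirming that the marker survives methanol. Repeat for any new cell type.
2. Start with 15 µM PF74 on live cells for 2 hours at 37°C, then find the shortest effective pulse.
3. Fix in 4% formaldehyde for 15 minutes, wash, and extract with ice-cold methanol for 10 minutes.
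4. Compare nuclear spot counts with a DMSO control, since labs disagree on whether PF74 removes spots.
5. Measure location, capsid integrity and DNA exposure without PF74, which can move complexes and open capsids.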